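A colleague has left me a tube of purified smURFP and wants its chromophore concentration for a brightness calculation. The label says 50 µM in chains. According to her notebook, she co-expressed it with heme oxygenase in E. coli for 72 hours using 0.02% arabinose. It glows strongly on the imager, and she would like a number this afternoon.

Answering 25 µM, from one biliverdin per dimer, would probably be two to three times too high. Loading varies with expression, and induction this strong likely outpaces biliverdin production. I expect about a fifth of chains to be filled, or roughly 10 µM.

That estimate is thinly supported, so I will obtain deconvoluted intensities by denaturing LC-MS and multiply 50 µM by holo/(apo + holo), where holo is the peak 583 Da heavier. For nearly two chromophores per dimer, she should use tenfold less arabinose, then add excess biliverdin and repurify.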